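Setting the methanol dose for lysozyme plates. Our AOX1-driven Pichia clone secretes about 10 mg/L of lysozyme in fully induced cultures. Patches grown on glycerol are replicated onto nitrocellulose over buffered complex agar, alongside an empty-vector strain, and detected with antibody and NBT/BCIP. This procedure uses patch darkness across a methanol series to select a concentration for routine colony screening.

Gram-per-liter secretors can stain fully on these plates without methanol, probably because basal output saturates the stain. This clone makes about a hundredth as much even when induced, so run an ordinary titration and read it directly.

1. Prepare plates with 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. The close spacing at the low end covers the range where a weak secretor is likely to become visible.
2. Replicate similar amounts of both strains onto each plate, so that patch size does not distort the comparison.
3. Incubate all plates for the same time, keeping the methanol-free plate apart to exclude vapor.
4. Rinse the cells away before immunostaining, since yeast phosphatases also convert the substrate.
5. Develop the membranes together and stop them together, because color depends on development time.
6. Read increasing darkness above the empty-vector background as increasing secreted lysozyme.
7. Adopt the lowest dose that gives clear, even staining, since speckled patches are hard to score. Expect roughly 0.2–0.3%, but let this clone's response decide.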